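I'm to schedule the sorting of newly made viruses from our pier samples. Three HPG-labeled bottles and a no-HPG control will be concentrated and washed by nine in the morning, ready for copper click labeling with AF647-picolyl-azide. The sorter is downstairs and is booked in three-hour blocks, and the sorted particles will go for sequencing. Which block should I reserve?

The booking depends on how long it takes to make something so small detectable. Near a detector's floor, staining that suits larger objects can leave positives indistinguishable from blanks. A morning slot would commit me to a half-hour click. That suffices in some waters, but I could spend the session collecting very few virions.

Better to build the day around a six-hour, oxygen-free reaction with dilute dye, which can improve separation and still leave DNA fit for sequencing. I'll bubble the solutions with argon beforehand and start all four tubes at nine, with 0.1 µM dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM ascorbate and 25 mM aminoguanidine. They stay sealed and dark at room temperature until three. Allowing for washing and SYBR Gold staining, I'll reserve four to seven.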